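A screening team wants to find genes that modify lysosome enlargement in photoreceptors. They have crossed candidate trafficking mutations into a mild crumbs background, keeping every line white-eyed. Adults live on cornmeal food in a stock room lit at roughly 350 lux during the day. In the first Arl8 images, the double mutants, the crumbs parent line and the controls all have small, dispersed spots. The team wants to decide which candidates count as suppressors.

**1. How do such images arise?**

Arl8 compartments enlarge in this background when light and dietary vitamin A are available, probably because rhodopsin turnover burdens lysosomes. Small spots can thus reflect either suppression or a weak stimulus. Since the parent line also looks normal, no candidate qualifies yet. Dim housing is the likely explanation, though the intensity threshold is unknown.

**2. What would make the screen informative?**

The team should first give parents and controls five days at 25°C, alternating 12 hours at 2,100–2,500 lux with 12 dark hours, and dissect midway through the light phase. Controls should develop orderly Arl8 rows, and parents should have larger, brighter spots in intact retinas. Candidates can then be scored against parents exposed alongside them.

**3. Can every double mutant be assumed to tolerate this?**

No. The parent tolerates ten days, but some mutants degenerate within that time at 1,200–2,000 lux despite nightly darkness. Each combination needs a phalloidin pilot. If rhabdomeres deteriorate, the team should shorten or dim the exposure and confirm that the parent's enlargement remains detectable.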